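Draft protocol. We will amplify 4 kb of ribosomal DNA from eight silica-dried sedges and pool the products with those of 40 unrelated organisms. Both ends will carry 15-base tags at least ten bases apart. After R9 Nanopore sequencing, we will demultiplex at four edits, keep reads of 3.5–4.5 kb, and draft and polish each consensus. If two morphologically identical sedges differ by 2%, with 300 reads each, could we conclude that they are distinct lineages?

Comments. The inference treats a large sample as a reliable one, although membership of that sample depends on a permissive match. Such matching gains numbers partly by collecting material from other sources. Their differences recur from one observation to the next, so a vote need not remove them.

Your sedge bins could collect reads from the 40 other organisms, since approximate searches can match damaged tags or flanking sequence. The resulting errors would make identical plants look different. At four edits, mean consensus error can reach about 2%, against 0.2% at two, probably because taxa become mixed. That is as large as your proposed signal, so you could be describing a lineage that does not exist.

Well-spaced dual tags and polishing do not make four edits safe. Please revise as follows.

1. Require both indexes, allow two edits in each, and set primer tolerance separately.
2. Plan for at least 100 filtered reads per specimen. Below 30, try three edits, then resequence.
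3. Cluster each specimen's reads to look for other taxa before polishing.
4. Subsample a few deep specimens against independent references, and sequence more if error is still falling.
5. Recalculate the sedges' divergence from the strictly matched reads.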